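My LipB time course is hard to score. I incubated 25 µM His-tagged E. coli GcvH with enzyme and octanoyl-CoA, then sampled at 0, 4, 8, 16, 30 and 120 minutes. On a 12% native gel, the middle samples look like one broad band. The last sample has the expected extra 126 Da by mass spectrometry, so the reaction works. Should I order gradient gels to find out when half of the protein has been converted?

Try plain 12% SDS-PAGE before buying anything. At that acrylamide percentage, expect a more distinct pair with SDS than without it, with octanoyl-GcvH running ahead of apo-GcvH. A denser native gel might also work, but that is untested.

People skip SDS here because 126 Da is less than 1% of a 16 kDa protein. The calculation misleads because small acidic proteins bind the detergent poorly and migrate anomalously. Exactly why the modified form is faster remains unsettled.

Repeat your time course, quenching directly into SDS loading buffer at 1× final, and keep the samples at −20 °C. First run a blend of untreated GcvH and your 120-minute sample, tuning the amount loaded and the running time until the doublet is clean. Then run the series beside apo and no-enzyme controls, and trust those over the ladder.

For each lane, divide the lower GcvH band's intensity by the sum of both GcvH bands, and find where that fraction crosses 0.5. Treat the answer as approximate until you have calibrated with known mixtures and checked a few points by reversed-phase HPLC.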